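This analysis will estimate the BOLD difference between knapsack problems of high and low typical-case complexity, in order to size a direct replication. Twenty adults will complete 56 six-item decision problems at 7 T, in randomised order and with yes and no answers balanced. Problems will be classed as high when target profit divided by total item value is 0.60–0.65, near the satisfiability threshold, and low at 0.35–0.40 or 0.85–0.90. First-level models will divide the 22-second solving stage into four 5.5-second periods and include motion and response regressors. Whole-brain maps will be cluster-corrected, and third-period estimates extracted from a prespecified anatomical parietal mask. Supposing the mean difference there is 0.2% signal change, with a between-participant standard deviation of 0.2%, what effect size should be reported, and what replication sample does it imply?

The effect will be reported as Cohen's dz = 1.0, implying about 10 participants for 80% power, or 13 for 90%, in a two-sided paired test at α = 0.05.

The effect size is the mean within-participant difference divided by its standard deviation, 0.2/0.2. With 20 participants, t(19) = 4.47, and the 95% confidence interval is about 0.11–0.29% signal change. Because the mask and period are specified in advance, the estimate is not inflated by selecting significant voxels.

Another definition of difficulty might highlight different regions, but that would affect this calculation only if the replication changed the definition. A direct replication will use the same profit-ratio bands, period and mask, and so will estimate the same contrast.

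The standardised effect has the sampling uncertainty expected of 20 participants, with an interval of roughly 0.45–1.5. Thirteen will therefore be the minimum for 90% power at the observed effect, while 24 would retain that power if the true dz were 0.7.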